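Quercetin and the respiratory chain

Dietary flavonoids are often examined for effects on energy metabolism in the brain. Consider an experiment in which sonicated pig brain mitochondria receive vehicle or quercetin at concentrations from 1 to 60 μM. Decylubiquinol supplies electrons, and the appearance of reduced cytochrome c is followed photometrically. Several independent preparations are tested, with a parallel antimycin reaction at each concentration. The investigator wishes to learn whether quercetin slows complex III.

Activity is conventionally calculated as S = T − B, where T is the initial total rate and B is the rate with antimycin. This assumes that background reactions proceed equally fast whether or not the enzyme is working. A redox-active compound such as quercetin may violate the assumption by competing for the substrates, even when both reactions contain the same dose. Suppose that T remains at 80 units while B rises from 8 to 44. Calculated activity halves, although cytochrome c is reduced as quickly as ever in the unblocked reaction.

The analysis must therefore establish which rate changed. Obtain T, B and S for every preparation and concentration. Express each as a change from the same preparation's vehicle, with confidence intervals across preparations, and apportion any loss using ΔS = ΔT − ΔB. Display all three rates against concentration in the main figure, on a common absolute scale.

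A decline in T over a stable B supports inhibition. A rise in B beneath a steady T points to interference, and a decline in T accompanied by a rise in B may involve both. A broad interval for ΔT leaves the behavior of the total unresolved.

Follow up any rise in B by incubating quercetin without mitochondria, using cytochrome c alone, quinol alone and the two combined. An absence of reaction does not rule out a bypass dependent on mitochondrial material. Because side reactions may also obscure real inhibition, conclusions about catalysis require an independent measurement, such as oxygen consumption. Other acceptors need checking too, since enzyme-free NADH oxidation can make a ferricyanide assay of complex I unusable.

Evidence on the mechanism and onset of this interference is limited, so its size must be determined in each assay. When background accounts for the loss, report that an increased insensitive rate lowered the sensitive rate, which suggests nonspecific electron transfer and leaves inhibition unproven. When B is constant and enzyme-free controls show no compound effect, conventional subtraction is sufficient.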